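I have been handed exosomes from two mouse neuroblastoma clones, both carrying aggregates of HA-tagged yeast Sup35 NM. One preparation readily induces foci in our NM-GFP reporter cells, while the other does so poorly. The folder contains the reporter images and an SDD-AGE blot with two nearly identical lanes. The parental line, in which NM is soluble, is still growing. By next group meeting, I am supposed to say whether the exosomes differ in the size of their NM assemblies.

My first impulse is to rerun the agarose gel and add a filter trap. But SDD-AGE keeps only SDS-resistant material and barely resolves small oligomers, while filters favor big aggregates. I could miss a large difference twice. I need to cross-link before any detergent touches these exosomes.

I'll suspend them in PBS and match them for NM, since equal total protein won't ensure that. To 10 µL I'll add 5 µL of fresh 0.015% glutaraldehyde, making 0.005%. After 15 minutes at 37°C, I'll quench with 1 µL of 1 M Tris-HCl, pH 8. Then I'll denature in SDS, run a 4–12% Bis-Tris gel, and blot for HA, top included. Across independent preparations, I'll compare the shares of monomer, discrete oligomers, and larger material.

What could fool me? Even soluble NM can smear when cross-linked in exosomes, perhaps through crowding. So I need parental exosomes as well as parental lysate, which should stay monomeric.

The link between small oligomers and better seeding is unproven, so I'll also count particles before offering an explanation.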